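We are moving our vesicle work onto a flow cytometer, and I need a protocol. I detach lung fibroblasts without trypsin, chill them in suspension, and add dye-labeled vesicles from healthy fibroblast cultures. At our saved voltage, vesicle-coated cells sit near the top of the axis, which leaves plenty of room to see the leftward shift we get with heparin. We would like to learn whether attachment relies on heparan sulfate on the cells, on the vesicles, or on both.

Lower that voltage first, because your next shift may be to the right. Heparan sulfate (HS) can shield against attachment even where the more highly sulfated heparin inhibits it. Taking HS off either fibroblasts or their vesicles can produce a little over twice the binding, which could push your events off scale.

1. Establish the voltage with a trial tube of digested cells plus vesicles. Use calibration beads to check linearity from 0.1 to 5 times the mock signal, and leave room for the bright tail.
2. For the cell arm, start with 1.2 milliunits/mL heparinase I and 0.6 milliunits/mL heparinase III at 37°C for one hour. Prepare mock and chondroitinase ABC tubes too. Titrate until antibody staining shows that HS is gone.
3. For the vesicle arm, use 0.6 and 0.3 milliunits/mL overnight at room temperature. Pass treated and mock preparations through size exclusion, verify HS removal by ELISA, and equalize particle numbers. Size and brightness per particle should be unchanged.
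4. Incubate equal numbers of chilled cells with roughly 5 × 10^10 vesicles/mL at 4°C for an hour. Wash, fix, and acquire with identical settings and single-cell gates.
5. Stain parallel tubes with a ligand known to require HS. Its signal should largely disappear after digestion, whichever way the vesicles go.
6. Subtract the fluorescence of cells without vesicles from each median. Across independent paired runs, compute fold change as exp(mean(ln(treated/mock))) and compare the log ratios with zero by t-test.

For each arm, a leftward shift suggests that HS assists attachment, and a rightward shift suggests that it obstructs it. Follow a rise by testing binding to immobilized matrix proteins and then removing promising candidates from cells.

Support for a barrier is narrow, its mechanism is unproven, and results vary between groups. Treat these runs as the check for your suspended cells, and assess uptake separately.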